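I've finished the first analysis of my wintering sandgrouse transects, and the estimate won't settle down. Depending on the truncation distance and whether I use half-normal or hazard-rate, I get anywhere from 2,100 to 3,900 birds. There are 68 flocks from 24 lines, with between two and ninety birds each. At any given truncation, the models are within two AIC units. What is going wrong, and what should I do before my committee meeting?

Probably nothing is broken. With 68 flocks, curves that fit equally well can differ considerably near the line, and a few large flocks can swing the total. For each run, tabulate effective strip width, flock density and expected flock size to see which moves.

1. If flock density changes between models, look for a spike near zero, which the hazard-rate tends to chase. If it reflects rounding, bin the distances and favour the half-normal. If birds really flushed only underfoot, the spike may be real and both models should stay.

2. If flock size changes with truncation, large distant flocks are probably responsible. Add log flock size as a covariate.

3. If only the widest truncations disagree, outliers are steering the fit. Cut the farthest 5 to 10% and hold that fixed, since AIC cannot compare different truncations.

For the committee, bring one main estimate, averaged across the plausible models at that truncation, with an interval from about 1,000 bootstrap resamples of your 24 lines. Add the histogram with fitted curves and your sensitivity table. A CV of 30% on 3,000 birds gives an interval of roughly 1,700 to 5,300, so your whole spread may lie within ordinary sampling uncertainty. Narrowing it will take more sightings, most easily from walking the lines again.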